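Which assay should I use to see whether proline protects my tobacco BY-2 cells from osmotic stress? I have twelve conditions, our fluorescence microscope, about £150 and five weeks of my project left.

I'd use fluorescein diacetate (FDA) and propidium iodide (PI) live/dead staining. It suits your microscope, works well in BY-2, and small packs of both dyes should fit your budget.

Spend the first week finding a stress that kills about half the cells. Try three- or four-day-old cultures in 0 to 0.8 M sorbitol for 24 and 48 hours. For protection, 1 to 20 mM proline added a few hours beforehand is a sensible range. Include untreated, proline-only and heat-killed controls.

Stain for five minutes with about 10 µg/ml of each dye, diluting FDA freshly from an acetone stock. Keep the cells in their treatment medium, because a sudden drop in osmolarity can kill plasmolysed cells. Live cells fluoresce green and dead ones have red nuclei. Use cut pipette tips, photograph random fields promptly, and count about 300 cells per sample blind in Fiji. Run all twelve conditions on three independent cultures, one a week, leaving a week spare.

Also weigh the filtered cells from a fixed volume after five to seven days, since proline may improve growth without changing survival. If clumps make counting impractical and you can borrow a spectrophotometer, use 0.05% Evans blue instead: wash, extract in 50% methanol with 1% SDS at 50 °C, and read at 600 nm.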